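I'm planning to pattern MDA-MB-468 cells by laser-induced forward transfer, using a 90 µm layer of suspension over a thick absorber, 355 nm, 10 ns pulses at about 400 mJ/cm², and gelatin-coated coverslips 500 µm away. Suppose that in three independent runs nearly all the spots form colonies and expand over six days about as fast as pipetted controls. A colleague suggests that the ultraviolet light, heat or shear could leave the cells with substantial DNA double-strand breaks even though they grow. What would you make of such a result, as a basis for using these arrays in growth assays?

I'd start with what growth as a test of damage relies on. It is most sensitive in cells with intact checkpoints, which stop when their DNA breaks. MDA-MB-468 has mutant p53 and lacks Rb, so it could keep cycling with some damage. However, substantial unrepaired breaks would still cause G2 delay and lethal mitoses. Over six days, I'd expect a lag or failing colonies, although a few promptly repaired breaks could go unnoticed.

Next I ask whether printing could deliver that damage. Laser transfer began with metals and other inert materials, and its use with cells relies on an absorber taking the pulse and liquid cushioning the ride. This setup has both. A thick absorber should stop nearly all the light, and 355 nm is only weakly absorbed by DNA anyway. Even a 1% leak would give just 4 mJ/cm², far below the joules per square centimetre usually needed for appreciable UVA damage.

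Heat diffuses roughly 40 nm through water in 10 ns, and under a micrometre in a microsecond, so very little of the 90 µm layer gets hot. Shear and impact are real, but they should rupture membranes well before breaking packaged chromatin. I'd expect them to kill some cells outright and leave the survivors' DNA largely intact.

I would therefore accept the result as a sound basis for growth assays, with substantial double-strand breakage unlikely. An early γH2AX or 53BP1 comparison with pipetted cells would become worthwhile if the arrays were later used to study DNA repair or genotoxic drugs.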